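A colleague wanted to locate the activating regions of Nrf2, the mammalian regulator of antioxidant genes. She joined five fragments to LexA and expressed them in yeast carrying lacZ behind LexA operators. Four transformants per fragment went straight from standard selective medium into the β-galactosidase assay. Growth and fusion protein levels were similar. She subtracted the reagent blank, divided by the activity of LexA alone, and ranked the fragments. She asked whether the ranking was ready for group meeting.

Data like these arise when an activator drives lacZ transcription, the cells translate the message, and the accumulated enzyme cleaves a substrate. Comparing samples is fair as long as the steps after transcription behave alike in all of them.

Adding oxidants can break that condition. They may inactivate the enzyme or hinder its synthesis, making a harsh but effective inducer appear feeble. Had she been comparing such chemicals, I would have asked for an mRNA ranking, and for each chemical to be tried on existing enzyme and a constitutive fusion.

Here, though, the yeast went from ordinary medium directly into the assay. Nrf2's role in oxidant defense does not mean that the reporter met an oxidant. What varied was the protein fragment, and she has already checked that growth and protein abundance were comparable.

Her analysis stands. She should present the activities and ratios with all four transformants visible, and leave fragments unranked against each other where the scatter cannot separate them. The result describes activation in yeast, and it is ready to show.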